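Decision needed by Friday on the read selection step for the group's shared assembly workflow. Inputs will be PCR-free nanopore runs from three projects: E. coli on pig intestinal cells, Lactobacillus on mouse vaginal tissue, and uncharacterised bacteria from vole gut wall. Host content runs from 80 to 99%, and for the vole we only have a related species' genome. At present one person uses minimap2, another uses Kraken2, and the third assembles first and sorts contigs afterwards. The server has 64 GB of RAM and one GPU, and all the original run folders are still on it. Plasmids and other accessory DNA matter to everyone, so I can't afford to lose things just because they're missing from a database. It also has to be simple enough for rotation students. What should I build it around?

Build it around per-read CpG methylation, provided those run folders contain POD5 or FAST5 files. Mammalian DNA is heavily CpG methylated and most bacterial DNA, including plasmids, is not, so one filter covers all three hosts without a vole genome or bacterial database.

Rebasecall with Dorado using the hac model and 5mCG_5hmCG calling, then score reads from modkit extract. As a starting point, set aside reads with at least 10 confidently called CpGs, over half of them methylated. Keep everything else, assemble with Flye --meta, and flag leftover host contigs, including mitochondria, with minimap2. That should usually fit in 64 GB, and students can run it as one Snakemake command.

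Leftover host repeats can tangle the graph or pose as plasmids. For E. coli, add an option to call 6mA and select reads with mostly methylated GATCs, a Dam mark that mammals lack. Compare assemblies with and without it, since small plasmids can drop out. Leave it off for Lactobacillus and the vole, where it would discard Dam-negative bacteria.

Before Friday, test a subset from each project, using the pig and mouse alignments to measure host removal and bacterial loss. Cell lines can be undermethylated, and a few bacteria, notably some mycoplasmas, methylate CpG, so save the rejected reads and screen them for bacterial genes.

If the raw signal is gone or separation is poor, use minimap2 with map-ont, removing only reads that align to the host over at least 80% of their length. That removes most pig and mouse reads but leaves more vole behind. Keep Kraken2 for reporting, since selecting its bacterial hits loses novel DNA, while assembling everything first could exhaust your memory.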